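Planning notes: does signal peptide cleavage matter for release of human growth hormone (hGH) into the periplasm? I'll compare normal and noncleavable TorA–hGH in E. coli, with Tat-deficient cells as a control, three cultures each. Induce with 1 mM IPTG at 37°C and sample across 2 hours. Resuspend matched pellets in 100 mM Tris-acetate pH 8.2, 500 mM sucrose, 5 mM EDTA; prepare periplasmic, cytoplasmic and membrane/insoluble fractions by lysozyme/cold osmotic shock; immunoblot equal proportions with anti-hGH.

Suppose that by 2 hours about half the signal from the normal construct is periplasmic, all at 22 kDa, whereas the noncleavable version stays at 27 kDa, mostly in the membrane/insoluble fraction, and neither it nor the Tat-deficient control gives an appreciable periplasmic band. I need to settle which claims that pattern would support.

The 22 kDa band is the size of mature hGH, and 27 kDa fits hGH still carrying the TorA signal peptide. Could the periplasmic signal just be cytoplasm spilled during the shock? Leakage should release any soluble precursor too, and should also affect the Tat-deficient cells, whose envelopes are, if anything, more fragile. Getting half the signal in the periplasm, all processed, with essentially none in that control, is very hard to explain by lysis. Equal proportional loading makes the fractions comparable.

The noncleavable protein is made and remains full length, so its absence from the periplasm isn't a failure of expression. Its exact location is less clear. A protein that crossed through Tat and stayed tethered by its signal peptide would pellet, but so would one stalled at the membrane or aggregated in the cytoplasm. All three count as failure of release, which is what I'm measuring, but they imply different mechanisms. To claim tethering on the periplasmic face, I would need protease accessibility in spheroplasts, with a cytoplasmic protein confirming that they stayed intact.

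The pattern would therefore support Tat-dependent export and processing of normal TorA–hGH, with about half of the detected protein released by 2 hours. It would also support the claim that an intact cleavage site is needed for appreciable release into the periplasm under these conditions. It would leave open whether cleavage is needed for crossing the membrane.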